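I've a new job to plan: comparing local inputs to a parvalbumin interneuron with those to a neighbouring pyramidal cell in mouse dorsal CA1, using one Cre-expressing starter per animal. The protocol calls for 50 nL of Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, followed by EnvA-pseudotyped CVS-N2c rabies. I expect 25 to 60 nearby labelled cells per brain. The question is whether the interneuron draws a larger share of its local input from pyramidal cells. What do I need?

My instinct is to call every tag-negative labelled cell an input, but that won't do here. These injections label up to about 20 nearby cells with no Cre present, and those don't stain clearly for the tag either. Leaky TVA expression is the probable explanation. That could account for most of my smallest counts.

So I need a few no-Cre mice first, with our own virus lots and doses. Everyone gets the same survival time, because labelling in Cre brains climbs with time. I'll tally local and distant cells separately and note the highest local control count. I can't distinguish any brain at or below it from background.

For the interneuron brains, I'll take that number off both the pyramidal input count and the local total. Supposing a maximum of 15, 48 of 60 becomes 33 of 45, about 73%. That is a stress test, with no validation as a true connectivity figure.

I'll report a larger pyramidal share for the interneuron only if its reduced share still exceeds that of the pyramidal starters.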